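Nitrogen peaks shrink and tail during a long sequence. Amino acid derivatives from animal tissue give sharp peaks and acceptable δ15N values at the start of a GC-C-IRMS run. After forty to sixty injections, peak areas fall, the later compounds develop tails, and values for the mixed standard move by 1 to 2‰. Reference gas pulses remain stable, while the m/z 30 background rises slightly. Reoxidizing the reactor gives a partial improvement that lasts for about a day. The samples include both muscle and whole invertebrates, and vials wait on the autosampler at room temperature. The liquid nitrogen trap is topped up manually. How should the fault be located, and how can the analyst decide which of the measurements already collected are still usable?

The likeliest fault is matrix residue in the liner and column head, with a tiring reactor contributing. Late tailing suggests active sites, and recovery after reoxidation implicates the reactor. Stable reference pulses largely clear the mass spectrometer, but they bypass everything upstream.

Check argon at m/z 40 for leaks, then inject a fresh standard after each of the following steps. First, compare it with the waiting vial; if only the fresh one is good, derivatives are degrading, so load small batches from the freezer. Next, thaw, purge and refill the trap, since ice restricts flow and escaping CO2 interferes. Then replace the liner and septum and trim 30 to 50 cm from the column inlet. If tails persist, remake the reactor connection, then replace the reactor. Persistently high m/z 30 suggests NO from exhausted reduction capacity, which reoxidation won't fix.

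To prevent recurrence, clean up the invertebrate hydrolysates by cation exchange, fit a guard column and run standards every five or six injections.

Judge existing data by amino acid, keeping results bracketed by standards within your normal precision, typically 0.5‰, with good separation and areas within the tested linear range. Correct only smooth drift, verified against an independent control. Rerun anything tailing or following an abrupt shift, plus several accepted samples. Check glutamic acid and phenylalanine especially, since a 1‰ error in their difference shifts trophic position by about 0.13.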